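Can a faster mill grind worse? With frozen dried root, it can. An impactor driven magnetically at full rate may give larger particles than at an intermediate rate, possibly because its strokes are cut short.

Likewise, gourd seeds soaked in bacteria that deliver a silencing vector yield fewer silenced seedlings when the suspension is dense, perhaps because of stress. Each process has a best setting below its strongest.

**Exercise**

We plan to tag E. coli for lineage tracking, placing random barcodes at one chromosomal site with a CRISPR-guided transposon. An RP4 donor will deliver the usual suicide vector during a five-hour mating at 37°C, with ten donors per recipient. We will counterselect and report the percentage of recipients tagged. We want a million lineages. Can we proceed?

**Solution**

The plan adopts a strong setting without a gentler comparison, so it could lie beyond the peak, where further input reduces output. Donor ratio stands for mill rate or suspension density. Lineages may be lost even while the tagged percentage looks excellent, since that figure ignores dead cells.

The vector lacks entry exclusion, allowing donors to mate repeatedly with recipients and kill them. Add trbK, RP4's exclusion gene, within the transposon, and ensure that recipients can express it. Test both vectors at 1:1 and 10:1 in triplicate, alongside donor-free controls. Because trbK will persist, check its effect on fitness. Proceed with the condition giving the most tagged cells per mating, verified by counting distinct barcodes.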